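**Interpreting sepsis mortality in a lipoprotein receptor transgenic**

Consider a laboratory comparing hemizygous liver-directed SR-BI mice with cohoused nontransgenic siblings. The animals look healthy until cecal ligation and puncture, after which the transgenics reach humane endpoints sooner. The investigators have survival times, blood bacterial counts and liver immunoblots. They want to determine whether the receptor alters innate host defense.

Healthy appearance can conceal adrenals almost devoid of stored cholesterol. These glands depend on HDL, so hepatic overexpression can deplete them and curb septic corticosterone with little local transgene expression. A two-group comparison confounds this with altered immunity.

Because the effect is not widely replicated, verify it by cortical Oil Red O staining and by comparing corticosterone between septic animals of both genotypes.

Then assign transgenics and siblings alike to steroids or vehicle, allowing roughly 17 per arm to detect a large rescue. Directly after surgery, administer subcutaneous 6α-methylprednisolone (1.6 mg/kg) and fludrocortisone acetate (40 µg/kg) in saline (20 mL/kg) containing 3% dimethyl sulfoxide. Halve the doses for each of the next four days.

The reference for each treated arm is the vehicle arm of that genotype. Steroids may worsen sibling survival, abolishing the difference without rescuing anything. Improved transgenic survival suggests adrenal involvement when lipid and hormone findings agree, although on its own it could reflect suppressed inflammation. Unchanged survival directs attention elsewhere.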